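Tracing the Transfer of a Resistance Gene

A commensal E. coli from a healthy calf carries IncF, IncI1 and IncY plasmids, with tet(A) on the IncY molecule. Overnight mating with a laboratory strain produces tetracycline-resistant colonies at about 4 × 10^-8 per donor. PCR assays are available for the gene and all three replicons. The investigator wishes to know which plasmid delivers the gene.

The most consequential choice is how to allocate the colonies. Infrequent transfer can select rearranged plasmids, and different recipients, including different recA⁻ laboratory strains, may yield different ones. Uniform results in one strain therefore cannot establish an exclusive route.

Mate four independent donor cultures in parallel with counterselectable DH5α, HB101 and E. coli C. Type 20–30 colonies per recipient across the matings. Twenty-nine independent colonies give a 95% chance of detecting a 10% class, but only within that recipient. Because support for recipient effects is narrow and inconsistent across laboratories, compare the strains separately and add another if they disagree.

Compare plasmid digests with the donor's to recognize fusions and insertions. Then transform each product into a single plasmid-free host and repeat the cross with a shared recipient and the original one. A steep rise, sometimes a millionfold, suggests that the product was slow to form but conjugates readily.

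Finally, test the original IncY plasmid alone, with the suspected helper, and with a transfer-defective helper. Transfer only with the intact helper demonstrates dependence. State detection limits for negative crosses.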